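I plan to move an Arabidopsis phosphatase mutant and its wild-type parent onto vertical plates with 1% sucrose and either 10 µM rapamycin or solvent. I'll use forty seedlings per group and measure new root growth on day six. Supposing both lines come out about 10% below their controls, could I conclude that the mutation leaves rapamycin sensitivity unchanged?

You would be inferring equal responses from equal accumulated totals. Totals can converge when the early phase, where the difference lies, is followed by enough catching up. Two T cell receptors of quite different sensitivity can yield the same amount of an activation marker by morning, because it levels off overnight.

Your accumulating quantity is root length. A 60% inhibition for one day and a 30% inhibition for two both give roughly 10% over six, so you could call unlike lines identical.

That is a real risk, because 10 µM rapamycin can stop working on plates within two days, perhaps by precipitating. Mark the tips daily from transfer, and divide each day's growth by the same line's solvent growth that day. Then test for a line-by-treatment interaction on log growth, accounting for plate, within one early window when the drug is active.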